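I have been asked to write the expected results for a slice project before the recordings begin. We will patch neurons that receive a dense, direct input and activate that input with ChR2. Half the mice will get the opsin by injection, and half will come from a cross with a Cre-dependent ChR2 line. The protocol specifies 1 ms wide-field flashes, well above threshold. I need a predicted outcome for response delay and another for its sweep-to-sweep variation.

The flash is well above threshold and covers many axons, and that decides my second prediction. If the cross expresses less ChR2, its axons should fire later, but they should still fire dependably. My first impulse was to double the jitter along with lengthening the delay. Yet adding the same interval to every trial leaves each trial's distance from the mean unchanged.

I will therefore write: "We expect longer mean latency in the reporter cross, with similarly low jitter in both groups." Pilot recordings will have to supply the size of the shift.

To test this, I will match light and temperature, time each sweep from flash onset to current onset, and take a mean and standard deviation for every cell. After checking for drift across sweeps, I will run a separate Mann–Whitney test on each measure and give confidence intervals. Latencies will stay grouped by route.

The jitter expectation rests on one pathway, so I cannot exclude a small difference. If I see failures or scattered onsets, I will vary light power first.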